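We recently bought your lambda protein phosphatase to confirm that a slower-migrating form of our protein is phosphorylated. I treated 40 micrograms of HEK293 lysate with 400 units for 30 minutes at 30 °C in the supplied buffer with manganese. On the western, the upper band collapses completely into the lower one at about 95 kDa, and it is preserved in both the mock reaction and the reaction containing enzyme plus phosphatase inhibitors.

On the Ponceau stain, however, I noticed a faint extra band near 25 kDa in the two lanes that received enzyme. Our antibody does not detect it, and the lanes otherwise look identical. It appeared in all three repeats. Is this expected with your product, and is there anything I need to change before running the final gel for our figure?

Yes, this is expected, and you don't need to change anything. Lambda protein phosphatase is about 25 kDa, so the faint band is almost certainly the enzyme itself. That is why it appears in both lanes that received it, including the one with inhibitors, and why your antibody doesn't detect it.

Complete collapse of the upper band, with preservation in the mock and inhibitor controls, is good evidence that the shift is due to phosphorylation. Run the final gel with the same three conditions side by side. If the figure includes the full Ponceau, just mark the band as lambda phosphatase in the legend and leave it out of any total protein normalisation.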